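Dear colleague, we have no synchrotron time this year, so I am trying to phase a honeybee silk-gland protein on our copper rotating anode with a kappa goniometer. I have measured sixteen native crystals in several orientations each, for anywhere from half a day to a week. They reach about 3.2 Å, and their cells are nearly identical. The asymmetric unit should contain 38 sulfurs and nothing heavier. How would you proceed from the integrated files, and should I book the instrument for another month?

Merge all sixteen crystals in phenix.scale_and_merge before you book anything. With copper radiation, your Bijvoet differences will be around 1% or less. An ordinary AIMLESS run can leave systematic errors large enough to mask them, and another month of exposure might not change that. Local scaling with anomalous weighting can make the existing data solvable.

Use consistently indexed, unmerged files and keep Friedel mates separate. Set minimum_datafile_fraction to about 0.05, or below your smallest-to-largest ratio of observation counts, so that the short runs survive. Retain crystals that show no anomalous correlation individually.

Then inspect the result with phenix.anomalous_signal and SHELXC. I would aim for several hundred observations per Friedel mate and an overall I/σ well past 100. If the signal remains poor, spend the month on long, low-dose runs from your best crystals. Otherwise, cut where d″/σ reaches about 1.3–1.4, try up to 10,000 SHELXD trials, and verify any outstanding group of solutions by density modification.

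Support for this approach is still slim, so compare it with your usual merge.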